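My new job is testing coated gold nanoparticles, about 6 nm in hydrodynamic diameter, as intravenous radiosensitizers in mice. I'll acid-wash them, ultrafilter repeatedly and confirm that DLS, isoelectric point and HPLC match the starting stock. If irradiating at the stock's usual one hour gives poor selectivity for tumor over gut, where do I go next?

That hour belongs to the material before cleanup, and its size is borderline for passage through the kidney. Near such a boundary, any step that favors bigger particles can lengthen residence in blood out of all proportion.

For this gold it's only a suspicion, but I could be washing away the fastest-clearing fraction. DLS gives that fraction so little weight that a 1–2 nm change might escape me. The gut would then be irradiated with gold still flowing through it, and I'd wrongly blame the coating.

Agreement on my bench tests doesn't demonstrate equal kinetics. First I'll compare washed and unwashed stock by Taylor dispersion, which should reveal a shift if there is one. Either way, I'll measure gold in blood, tumor, gut, kidney, liver and spleen at 1, 4 and 24 hours and 7 days, using three mice per material and time at full dose. I'll move irradiation to whenever blood and gut have emptied while tumor gold stays high.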